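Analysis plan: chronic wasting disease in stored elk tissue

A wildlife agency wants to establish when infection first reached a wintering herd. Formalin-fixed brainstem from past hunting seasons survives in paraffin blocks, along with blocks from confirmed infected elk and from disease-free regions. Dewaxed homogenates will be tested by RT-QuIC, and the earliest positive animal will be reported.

One spurious positive could date the arrival years too early. At 10⁻² to 10⁻³, dewaxed brain risks false signal more than inhibition, though laboratories differ.

We will therefore trim and sample every block with separate new blades. Suspect blocks will be cleanly recut, since carry-over can recur where chance reactions fade. We will then titrate infected elk against dozens of matched negatives and classify at the one best-separating dilution. Our starting point, 10⁻⁴ tissue (1:1,000 of 10% homogenate), comes from human brain, and early infections may need heavier loading, so weak positives will be included.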